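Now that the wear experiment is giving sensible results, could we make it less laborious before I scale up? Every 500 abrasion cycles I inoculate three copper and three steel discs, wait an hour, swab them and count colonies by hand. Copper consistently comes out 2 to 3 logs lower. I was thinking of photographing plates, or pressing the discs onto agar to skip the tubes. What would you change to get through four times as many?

I'd keep the liquid recovery but move it into multiwell plates and drop plate the dilutions. Pressing discs onto agar won't cover a 2 to 3 log difference, because steel will be confluent when copper is countable. It can also raise copper counts a hundredfold or more while barely changing steel, probably because injured cells recover on agar but die during swabbing. That could erase most of your difference and look like an effect of wear.

1. Replace swabbing with shaking. Put each disc in a 12 or 24 well plate with 1 to 2 mL of Dey-Engley neutralizer and shake for about five minutes. Skip beads if the discs return to the wear rig.
2. Make tenfold dilutions in a 96 well plate with a multichannel pipette, 20 µL into 180 µL.
3. Spot 10 µL drops in triplicate on well dried agar, fitting each disc's series on one plate, and count spots with 3 to 30 colonies. For low copper counts, also spread 100 to 200 µL undiluted.
4. Photograph plates while colonies are small, using fixed lighting, and count with OpenCFU or Fiji. Check about twenty against hand counts.

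Stagger inoculations in batches of six so that every disc still gets its hour. If the wear curve is smooth, you could also sample every 1,000 cycles, keeping all three replicates.

Before switching, run swabbing and shaking side by side on fresh and heavily worn discs of both metals, since scratches can change recovery. If shaking changes the log reduction or recovers less, keep the swab and adopt the rest.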